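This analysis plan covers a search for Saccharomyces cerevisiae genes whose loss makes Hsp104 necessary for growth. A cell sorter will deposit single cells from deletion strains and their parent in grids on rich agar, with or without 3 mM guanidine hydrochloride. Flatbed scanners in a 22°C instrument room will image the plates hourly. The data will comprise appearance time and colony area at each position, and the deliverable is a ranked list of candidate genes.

Wild-type yeast tolerate guanidine far less well near 22°C than at 30°C, and sparse inocula are particularly vulnerable. Empty positions at 3 mM therefore cannot be scored directly as Hsp104 dependence.

We will house the scanners at 30°C if possible. Otherwise, we will sort parental cells onto 0, 0.5, 1, 2 and 3 mM at the measured scanner temperature, with same-batch controls at 30°C. Existing evidence is qualitative and covers few strains, so this pilot will determine our dose.

We will adopt the highest concentration that reliably yields colonies, provided it also cures a passaged prion reporter, scored without drug against untreated controls. If none qualifies, we will use HSP104 deletion instead.

For each strain, we will divide the fraction of positions forming colonies with drug by the fraction without, then rank strains by that ratio relative to the parent's. Colony areas at matched times will be treated likewise, and extended imaging will distinguish delay from failure. Candidates will be called Hsp104-dependent only when HSP104 deletion reproduces their defect without guanidine.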